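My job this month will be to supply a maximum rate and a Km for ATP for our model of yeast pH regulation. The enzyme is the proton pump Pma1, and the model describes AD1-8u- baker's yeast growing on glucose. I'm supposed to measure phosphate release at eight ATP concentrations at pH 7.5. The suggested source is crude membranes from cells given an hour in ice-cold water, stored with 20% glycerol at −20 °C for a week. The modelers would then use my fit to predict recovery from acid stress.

The prediction depends on my fitting the right enzyme, and those membranes won't let me. In crude AD1-8u- preparations, that starvation followed by −20 °C storage takes Pma1 below detection at pH 7.5 within four days, even with glycerol. Some vanadate-sensitive background survives, so I could get a plausible curve and give the modelers constants that don't describe the pump. I can't scale up an undetectable signal to repair that.

I'll harvest directly from glucose medium and assay the membranes the same day without freezing them. I'll start with 3–10 µg of protein for 60 minutes at 30 °C, keeping within my phosphate standards and shortening the incubation if the lowest ATP concentrations become depleted.

At each concentration, I'll take v as the rate with 40 µM oligomycin minus the rate with oligomycin plus 400 µM vanadate. Oligomycin-resistant transporters could contribute, so I'll describe v as an estimate. Once the signal clearly exceeds replicate scatter, I'll fit v = Vmax[ATP]/(Km + [ATP]), inspect the residuals, and send the modelers constants from fresh, unstarved preparations only.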